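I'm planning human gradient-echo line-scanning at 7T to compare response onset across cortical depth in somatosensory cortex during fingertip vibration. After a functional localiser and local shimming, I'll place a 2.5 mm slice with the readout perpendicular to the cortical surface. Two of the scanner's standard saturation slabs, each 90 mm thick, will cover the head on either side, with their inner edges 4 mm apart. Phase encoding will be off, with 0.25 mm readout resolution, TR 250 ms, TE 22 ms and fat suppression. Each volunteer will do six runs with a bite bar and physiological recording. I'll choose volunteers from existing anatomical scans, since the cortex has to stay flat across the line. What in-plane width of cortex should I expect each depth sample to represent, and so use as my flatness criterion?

With phase encoding off, each depth sample sums everything left unsaturated across your slice, so its width depends on the actual saturation profile. The bite bar limits motion, fat suppression reduces scalp signal and local shimming limits distortion, but none of them makes a slab's edge sharp.

For a given pulse, the transition at that edge grows in proportion to slab thickness, because a thicker slab uses a weaker gradient. I don't know your pulse, but a transition of a tenth to a fifth of the thickness is plausible for a standard one. At 90 mm, that means 9 to 18 mm, much more than your 4 mm gap.

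Suppose each edge is a linear ramp 10 mm wide, centred where you prescribe it. The two ramps overlap, leaving about half the signal at the centre of the line, and some signal survives out to 7 mm on either side. The resulting profile is about 9 mm wide at half height and 14 mm at its base. Uneven transmit field at 7T and recovery after saturation can add a background from farther away.

You could still get a clean, repeatable depth profile in all six runs, because the collapsed data cannot show where across the line the signal arose. Yet cortex curving with a 20 mm radius departs from flat by only 0.1 mm at the edge of your nominal gap, and by over 1 mm at 7 mm out. That spans several depth samples in cortex roughly 2 mm thick. Layers would mix with one another and with pial veins, shrinking or displacing the onset differences you want.

I would expect each sample to represent roughly 10 mm, and would screen for flatness over 15 mm across the line, through the 2.5 mm slice. I am confident that 4 mm is too narrow, but softer edges could nearly double my estimate. Before selecting volunteers, image the line in one pilot subject with phase encoding on and identical slabs and timing, and let that measured width set the final criterion.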